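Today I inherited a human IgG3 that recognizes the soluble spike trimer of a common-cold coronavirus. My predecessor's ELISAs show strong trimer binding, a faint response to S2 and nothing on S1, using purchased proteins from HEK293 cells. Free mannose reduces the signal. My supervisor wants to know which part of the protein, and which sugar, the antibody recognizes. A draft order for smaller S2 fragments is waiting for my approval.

The usual move is to subdivide whichever subunit binds, but that could discard the right domain. An antibody can miss S1 yet bind its N-terminal domain (NTD) strongly, even with a matched expression host. Few antibodies document this and the cause is unsettled, so I must test rather than predict.

First, I will buy the NTD and receptor-binding domain before commissioning anything, and titrate them beside S1, S2 and trimer.

Second, I want control antibodies for each domain, ideally two, since each vouches only for its own epitope. Ours stays IgG3, because conversion to IgG1 could weaken it.

Third, I will compare untreated, mock-incubated, PNGase F-digested and denatured, reduced antigen. Binding that survives unfolding but falls with digestion implicates glycans. Leftover signal could mean incomplete digestion.

Fourth, mannose competition does not settle the glycan class. I will compare ordinary antigen with antigen from GnTI-deficient cells, checking the latter's lower mass. Weaker binding would indicate a need for processed glycans.

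Fifth, I will remove every N-linked site individually from whichever recombinant domain binds, including complex-type sites. For each titration, I will divide the mutant's area under the curve by the wild-type area. Low ratios flag possible contacts, while high ones may mean reduced shielding. Site-specific mass spectrometry data will show whether candidates carry the expected class.

Sixth, I will test candidate knockouts singly and together in the soluble trimer, plus a construct lacking the region. This decides what I can claim, because unchanged binding would mean the fragment result may be incidental or other sites compensate. Until then, I can report only isolated-domain binding and a probable glycan contact.

If no fragment binds convincingly, the epitope may span protomers, and I will map directly in the trimer. None of this establishes neutralization, and virion glycans may differ.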